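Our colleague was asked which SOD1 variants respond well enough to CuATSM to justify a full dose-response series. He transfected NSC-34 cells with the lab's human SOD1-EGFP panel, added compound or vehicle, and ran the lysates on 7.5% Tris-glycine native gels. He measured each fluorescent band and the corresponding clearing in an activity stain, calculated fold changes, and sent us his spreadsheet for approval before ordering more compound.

Remake the panel with tdTomato before ranking any responses. In this gel system, SOD1-EGFP lies too close to endogenous mouse SOD1 to quantify accurately, while SOD1-tdTomato is adequately resolved. Expecting the heavier EGFP fusion to separate was understandable, but native migration also reflects charge and shape. Those plasmids are still appropriate for imaging and denaturing immunoblots.

His scans could not reveal the trouble, because the mouse enzyme does not fluoresce. A steady host contribution would shrink the fold change of a weak variant, and any host response to treatment could be mistaken for rescue. Either could send the wrong variants forward.

We recommend repeating the work as follows.

1. Transfect the tdTomato panel, including wild type and inactive G85R, and keep untransfected cells. After six hours, pool and replate each construct's cells so that treatment groups share the same transfection.
2. Apply vehicle or 0.5 µM CuATSM, with treated wild type as the positive control.
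3. Harvest at about 48 hours in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Spin out debris.
4. Use native 4.5% stacking and 7.5% resolving gels at pH 8.8. Run at 4°C for 30 minutes at 60 V, then 2.5 hours at 125 V.
5. Capture fluorescence, develop the same gel with NBT/riboflavin, and register the images.
6. Require blank fusion positions in the stained untransfected and G85R lanes, adjusting gel percentage or run time otherwise. This matters because the tag evidence is qualitative and the bias unmeasured. Set loading within the linear range of both signals using dilutions.
7. Assign monomers, dimers, and oligomers. For a consistent set of species, divide background-subtracted clearing by fluorescence, leaving out the mouse band. Normalize to vehicle-treated wild type on that gel, and tabulate dimer fractions separately.

He can then compare treated and vehicle values to choose responders. An increase means more activity per soluble fusion, which can reflect copper loading without any change in intrinsic catalysis.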